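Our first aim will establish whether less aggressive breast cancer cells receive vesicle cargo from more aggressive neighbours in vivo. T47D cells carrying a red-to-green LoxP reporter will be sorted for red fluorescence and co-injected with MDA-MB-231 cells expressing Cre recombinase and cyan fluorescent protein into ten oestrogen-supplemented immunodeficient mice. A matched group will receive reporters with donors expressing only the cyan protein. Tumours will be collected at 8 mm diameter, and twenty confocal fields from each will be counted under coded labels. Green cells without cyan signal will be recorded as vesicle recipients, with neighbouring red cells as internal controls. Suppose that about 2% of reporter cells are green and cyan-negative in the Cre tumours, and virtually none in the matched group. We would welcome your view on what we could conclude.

The reporter switches permanently when active Cre reaches the nucleus, so green marks a cell that received Cre protein or RNA, or a descendant of such a cell. The nearly negative matched group shows that spontaneous switching and sorting impurities contribute very little. Requiring green cells to lack cyan guards against counting donor-reporter fusions.

Could free Cre from dying donors produce the same signal? It would have to survive outside cells and enter them in useful amounts. Unprotected RNA is rapidly destroyed by extracellular nucleases. Ordinary Cre has no secretion signal and enters cells inefficiently, which is why deliberate protein delivery generally uses high concentrations or a cell-penetrating tag. Leaked protein, subject to dilution, proteolysis and trapping in endosomes, is an unlikely explanation for switching in one reporter cell in fifty.

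You could therefore conclude that T47D cells receive functional cargo from MDA-MB-231 cells in vivo, as expected for vesicle transfer, although the carrier is inferred and is not itself observed. Report the green, cyan-negative fraction for each tumour and compare the groups with mice as the replicates, pooling the twenty fields within each. Describe the 2% as the proportion of reporter cells marked by the time of collection. It is not an uptake rate, because switched cells divide and cells that take up cargo without receiving active Cre remain red.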